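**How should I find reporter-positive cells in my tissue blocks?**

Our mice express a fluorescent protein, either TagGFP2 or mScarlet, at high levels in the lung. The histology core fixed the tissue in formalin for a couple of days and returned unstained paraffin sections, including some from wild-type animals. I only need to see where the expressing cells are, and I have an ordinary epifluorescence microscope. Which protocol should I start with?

Most people would reach for antigen retrieval and antibodies, but that takes two days, and the heating can wipe out fluorescence that survived embedding. At high levels, both your proteins may still be visible directly. Dewax a slide in xylene, rehydrate through graded ethanol to water, mount in DAPI antifade and image beside wild-type tissue at equal exposure. Save the next section for antibodies if you see little or nothing. Success varies by lab, reporter and tissue, so also confirm one known positive by staining its neighbor.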